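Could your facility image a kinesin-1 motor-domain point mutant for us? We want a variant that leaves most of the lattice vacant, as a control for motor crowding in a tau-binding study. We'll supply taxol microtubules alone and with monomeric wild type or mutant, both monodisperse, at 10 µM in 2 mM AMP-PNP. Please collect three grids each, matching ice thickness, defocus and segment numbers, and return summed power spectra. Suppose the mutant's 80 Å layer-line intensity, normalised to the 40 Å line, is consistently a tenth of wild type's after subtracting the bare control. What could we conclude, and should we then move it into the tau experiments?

At 10 µM in AMP-PNP, wild-type heads should approach one per tubulin dimer, provided motor exceeds tubulin. A mutant head has more possible fates. It could stay in solution, bind rigidly, bind but wobble, or detach during blotting. Monodispersity makes prior aggregation unlikely, and matched imaging across three grids makes ice or defocus a poor explanation for a consistent tenfold difference.

Which heads reach the 80 Å line? Only those whose density repeats with the tubulin dimer. A head tethered by one part of its interface, with the rest mobile, contributes mostly diffuse scattering. Heads that have lost their normal register, sitting 40 Å out of step with others, cancel at 80 Å while adding to the line used for normalisation. The latter is less likely, but disordered attachment is a real risk for a mutation chosen to disturb binding. Either could leave a crowded lattice with a weak signal, and subtracting bare microtubules would not reveal it.

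What if every bound head is well ordered? Amplitude then scales roughly with occupancy, and intensity with its square, so a tenth of the intensity suggests about a third of wild-type occupancy. Even that is approximate, because motors also contribute at 40 Å and clustered binding changes the scaling.

The result would therefore show much less motor density ordered at the dimer repeat. It would not establish vacancy, and a mobile head could still obstruct tau. More spectra would share this ambiguity, whereas pelleting the microtubules recovers bound heads whatever their orientation.

Before moving the mutant forward, run a quantitative co-sedimentation beside wild type, using the buffer, nucleotide and protein concentrations intended for tau and subtracting motor that pellets without microtubules. If the mutant gives roughly a third of a head per dimer or less while wild type nears saturation, adopt it as the sparse control. If it still covers much of the lattice, choose another variant, however faint its layer line.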